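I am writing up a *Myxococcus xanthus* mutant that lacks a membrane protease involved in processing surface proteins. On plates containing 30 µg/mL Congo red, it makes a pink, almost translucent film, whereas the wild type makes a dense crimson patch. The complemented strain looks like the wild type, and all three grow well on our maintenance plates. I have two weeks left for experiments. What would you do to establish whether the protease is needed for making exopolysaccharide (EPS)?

The translucent film catches my attention, because this strain grows well on your maintenance plates. Congo red at 30 µg/mL can inhibit cells with a faulty envelope, so you may be seeing fewer cells with normal EPS. Complementation would correct either defect.

Run two tests in parallel, allowing five days at 33°C.

First, plate triplicate tenfold dilution series on matched 1.5% agar with and without your usual dye concentration. For each strain, plating efficiency is the titer with dye divided by the titer without. Divide wild-type efficiency by mutant efficiency to express the sensitivity.

Second, prepare 0.5% agar with either calcofluor white at 50 µg/mL or trypan blue at 20 µg/mL. Include an EPS-deficient strain to confirm that the stains discriminate, and lower the concentrations if they impair growth.

Use the second week to repeat both. If well-grown mutant spots stain weakly with both alternatives, you have evidence for reduced EPS. If they stain normally and plating efficiency falls, report dye sensitivity without detectable EPS loss. Evidence on how often this happens is thin, so let your own counts decide.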